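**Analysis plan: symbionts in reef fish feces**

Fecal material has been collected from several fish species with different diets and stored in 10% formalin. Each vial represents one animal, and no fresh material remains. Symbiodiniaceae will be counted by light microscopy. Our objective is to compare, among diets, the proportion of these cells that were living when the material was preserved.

Equating intact with living would probably overstate this proportion, because dead symbionts can appear undamaged. We will therefore expose the fixed suspensions to trypan blue at a final 0.16% for five minutes. Cells alive at fixation reportedly still exclude the dye and stay golden-brown, while previously dead cells stain blue. Each animal's outcome will be brown/(brown + blue), left undefined if no symbionts are found. Since validation is sparse, we will first process healthy, heat-killed and mixed controls with matching fixation and storage. We will substitute intactness only if those controls fail to separate.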